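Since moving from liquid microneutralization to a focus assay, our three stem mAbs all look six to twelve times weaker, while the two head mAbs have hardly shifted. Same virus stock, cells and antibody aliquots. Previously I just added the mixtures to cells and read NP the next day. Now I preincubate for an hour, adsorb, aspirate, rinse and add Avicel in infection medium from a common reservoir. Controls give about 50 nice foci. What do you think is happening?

You're probably washing the antibody out. Previously it stayed throughout, but your common overlay contains none. Head mAbs block attachment, so they've already done their job. Stem mAbs block fusion, but much of their potency in a focus assay can come after entry, probably from binding new HA on infected cells and limiting release and spread.

Compare three conditions with one stem and one head mAb:

1. Run your current protocol as the baseline.
2. Add matching antibody concentrations to the overlay, mixing 2× antibody with 2× Avicel. If stem potency returns, adopt this.
3. Leave the inoculum on and add Avicel over it, keeping the final antibody concentration the same. This is simpler if foci stay countable.

Count only clusters above a preset size, such as at least five infected cells, and measure focus area too. Otherwise tiny foci count as whole ones despite containing little NP. If a gap remains, match trypsin and incubation time to the old assay, and report the formats separately.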